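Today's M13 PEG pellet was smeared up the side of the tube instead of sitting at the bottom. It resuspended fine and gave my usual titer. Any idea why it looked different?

Most likely the phage just collected along the outer wall and didn't slide down, which is common in a fixed-angle rotor. With normal resuspension and your usual titer, nothing is wrong, and you can use the prep as usual.

If you want to pin down what changed, these are the likeliest differences:

1. You may have used a different tube type or batch, since PEG precipitates cling more to some plastics.
2. A different rotor angle or fill volume may have spread the material over more of the wall.
3. A shorter or slower spin may have packed it less tightly.

For a more compact pellet next time, spin at about 12,000 × g for 15 to 20 minutes at 4°C, pour off the supernatant, then respin for a minute or two in the same orientation and pipette off the remaining PEG. Mark the outward side of the tube beforehand and rinse that whole wall when resuspending, because a nearly invisible film can hold much of your phage.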